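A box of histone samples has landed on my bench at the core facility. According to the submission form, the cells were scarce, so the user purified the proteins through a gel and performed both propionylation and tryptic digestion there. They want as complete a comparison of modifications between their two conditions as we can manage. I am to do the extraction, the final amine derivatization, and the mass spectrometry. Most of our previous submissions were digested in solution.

A partly labeled peptide appears as two species, and whatever stays unlabeled is missing from the peak I quantify. That matters here because 1% phenyl isocyanate (PIC) for 60 minutes, our in-solution routine, does not fully label gel extracts. The weakest modifications would be lost first. Perhaps gel carryover uses up reagent, though that is untested, and I shouldn't bet on simply leaving the tubes longer.

So I'll increase the reagent fivefold as well. After extracting without formic acid, I'll get each sample into 10 µl at pH 8.5. Under the hood I'll make fresh 5% (v/v) PIC in acetonitrile and add 3 µl per tube. The tubes then spend 90 minutes at 37 °C.

Since the evidence is slim, a disposable histone sample goes through the gel procedure first. I'll keep +119.0371 Da variable at the N-termini and calculate labeled area over labeled plus unlabeled area, remembering that unequal ionization makes this only an index. I see no reason yet to change our clean in-solution preparations.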